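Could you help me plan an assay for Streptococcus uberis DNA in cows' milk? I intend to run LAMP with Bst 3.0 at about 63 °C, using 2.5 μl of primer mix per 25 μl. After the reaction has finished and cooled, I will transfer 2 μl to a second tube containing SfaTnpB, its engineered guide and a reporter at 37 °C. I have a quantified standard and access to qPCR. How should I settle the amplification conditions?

Most people would first scan around 60–65 °C with normal primer concentrations, and that is the right choice for you.

These two enzymes need different treatment when they share a tube during amplification. There, primers and polymerase together inhibit the nuclease, and full-strength reactions at 54–65 °C yield DNA but no signal. Such assays belong at 46–48 °C in a diluted, low-primer mix. Your LAMP finishes before SfaTnpB meets its product, and detection takes place at 37 °C, so you can optimise amplification on its own terms.

1. Prepare your normal 25 μl reactions with 2.5 μl primer mix. Use a moderate input, such as 1,000 copies of the standard.
2. Run replicates at 60, 63 and 65 °C for the same length of time, with no-template controls at each temperature.
3. Cool the tubes and spin them down. Open them well away from the setup bench, because LAMP product readily contaminates later reactions.
4. Transfer 2 μl into the detection mix and follow fluorescence at 37 °C. Keep that mix and the reading time identical throughout. Include known target amplicon as a detection control, along with a tube that receives only water.
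5. Take the settings that give clear signal and clean blanks through a replicated template dilution series. Choose the one that consistently detects the least DNA.
6. Challenge the assay with DNA from related streptococci. Then compare milk extracts with qPCR, spiking some negative extracts with standard to check for inhibitors carried over from the milk.

Keep your full primer concentration and your two-tube design. Unless a neighbouring temperature gives a better detection limit, amplify at 63 °C as you intended.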